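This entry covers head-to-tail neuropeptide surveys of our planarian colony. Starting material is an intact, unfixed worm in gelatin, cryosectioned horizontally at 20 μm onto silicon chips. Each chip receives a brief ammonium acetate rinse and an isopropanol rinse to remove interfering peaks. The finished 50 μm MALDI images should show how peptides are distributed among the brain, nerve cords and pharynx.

Most people reach for nitrogen or a desiccator, but either can fracture these sections. Use supercritical drying.

1. Immerse the wet chip in isopropanol inside the critical point dryer, because evaporation creates capillary stress.
2. Fill with liquid CO₂ and purge for at least 4 min to remove the alcohol.
3. Exceed 1200 psi and 31 °C for 4 min to abolish the liquid surface.
4. Bleed slowly to 550 psi, maintaining warmth to prevent condensation, then vent.
5. Inspect against a pre-rinse photograph, since protection is incomplete and has not been quantified.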